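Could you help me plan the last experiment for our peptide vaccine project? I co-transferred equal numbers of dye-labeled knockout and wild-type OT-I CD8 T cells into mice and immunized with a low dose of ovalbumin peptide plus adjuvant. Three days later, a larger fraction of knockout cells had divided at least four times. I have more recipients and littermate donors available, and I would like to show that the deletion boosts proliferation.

Most people would repeat the paired comparison, perhaps subtracting a control mix's gap. Neither reveals who changed, because knockout cells might slow their partners by monopolizing antigen-presenting cells.

Instead, divide recipients equally between knockout:reference and wild-type-littermate:reference mixes, using one wild-type reference preparation and identical markers, ratios, doses and immunizations. Score each population's highly divided fraction. Compare knockout with littermate cells, then compare the reference cells between groups, calculating confidence intervals across mice. Claim a boost under competition only if knockout cells exceed littermate cells. Any drop in the reference is suppression of neighbors.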